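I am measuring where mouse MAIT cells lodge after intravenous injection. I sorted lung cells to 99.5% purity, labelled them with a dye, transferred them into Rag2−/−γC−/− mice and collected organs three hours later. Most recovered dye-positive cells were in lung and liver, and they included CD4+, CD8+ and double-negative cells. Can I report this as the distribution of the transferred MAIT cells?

Yes. Sort purity becomes misleading when a graft spends days to weeks in an empty host, allowing rare conventional T cells to multiply. Those experiments benefit from a short, early course of anti-CD4 and anti-CD8, which clears contaminants while largely sparing the eventual MAIT subset mix.

You collected at three hours, before any such outgrowth could occur, so your sort purity is adequate and antibody treatment is unnecessary. Gate on live, dye-positive, tetramer-positive cells, count them in each organ, and report recovery relative to the number injected, together with the purity.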